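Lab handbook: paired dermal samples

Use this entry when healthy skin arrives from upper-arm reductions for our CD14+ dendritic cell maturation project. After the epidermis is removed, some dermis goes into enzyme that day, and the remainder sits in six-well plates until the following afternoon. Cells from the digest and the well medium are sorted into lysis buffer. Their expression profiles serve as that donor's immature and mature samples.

1. **Make CD14+CD1c+ the collection gate for both samples.** CD14+CD1c− macrophages are freed by enzyme but seldom enter the medium. Collecting on CD14 alone makes their absence look like gene regulation.
2. Use our tested type IV collagenase, because the gate depends on intact markers. Allow plenty of tissue, as targets are rare.
3. Set parent gates to live CD45+HLA-DR+ singlets negative for CD3, CD19, XCR1 and autofluorescence. This removes T cells, B cells, cDC1 and autofluorescent macrophages, but cannot replace step 1.
4. Prepare fluorescence-minus-one controls on both days and accept CD1c-dim cells, since staining weakens somewhat in the wells.
5. Bank the digest's CD14+CD1c− cells, whose profile helps expose contamination among apparently downregulated genes.
6. Record CD80 and CD86 to confirm maturation. Keep them and lectins out of the gates, because their levels shift.
7. Before your first series, digest the plated dermis after harvest to confirm macrophage retention, and culture each fresh subset for 24 hours to confirm that negatives stay CD1c−. Both points rest on little evidence, and experience elsewhere is inconsistent.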